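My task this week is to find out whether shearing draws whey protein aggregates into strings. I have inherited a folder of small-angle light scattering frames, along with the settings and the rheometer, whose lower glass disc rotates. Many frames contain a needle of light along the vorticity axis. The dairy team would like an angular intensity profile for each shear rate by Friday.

Every frame records scattering from the glass and optics as well as the protein. That needle could therefore mimic strings, and crossing the polarizers would not rule this out. I will photograph the empty cell at the inherited settings and several disc angles, because one angle might miss the offending spot. If needles show up, I will clean, remeasure and omit any still affected sectors from every profile. I will argue for strings only if the needle appears in no blank, survives cleaning and reloading, and responds reproducibly to shear.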